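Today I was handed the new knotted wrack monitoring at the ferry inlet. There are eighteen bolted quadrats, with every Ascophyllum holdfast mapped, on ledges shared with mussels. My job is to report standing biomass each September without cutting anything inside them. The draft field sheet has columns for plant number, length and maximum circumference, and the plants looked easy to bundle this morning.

Will they still bundle after a heavy spatfall, though? I'd be taping shells along with weed, or ripping byssus-tied shoots off plants I'm meant to follow. Maximum circumference should win any calibration on clean plants, but that cannot reveal either problem.

I'm changing that column to circumference around all shoots 2–3 cm above the holdfast. I'll harvest about 200 outside plants and regress log cleaned mass on log(length × basal circumference), accepting a looser fit for something measurable every September. The support is field experience only, so I'll check against nearby harvested quadrats.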